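A measurement that cannot distinguish a structure from its surroundings will assign it things that merely lie nearby. Surveys of bacteria on fungus-farming ants meet this when they extract whole insects. Nearly identical gut bacteria may pass for surface residents, so surface plates and guts must be sequenced separately.

Antibody selection meets it too. Cultured cells lay down a protein matrix around themselves, and antibodies gripping that matrix are recovered as apparent cell binders. Testing against cell-free matrix tells them apart.

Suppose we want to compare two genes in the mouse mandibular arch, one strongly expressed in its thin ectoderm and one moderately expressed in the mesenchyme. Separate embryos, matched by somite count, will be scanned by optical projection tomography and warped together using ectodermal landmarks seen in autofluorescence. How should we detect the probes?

The ectoderm adjoins the mesenchyme as matrix adjoins cells, and the map, like the ant extract, may pool them. In limb buds, dark chromogenic stain hides the landmark ridge, whose signal then maps inward instead of lifting away to leave a gap. Poor landmarks and limited resolution are probably responsible. Suspect similar false overlap in the arch.

Separating the tissues would destroy the anatomy, so keep them visible instead. Detect the ectodermal probe by peroxidase and fluorescent tyramide, without glutaraldehyde. For the mesenchymal probe, scan a staining series and choose an NBT/BCIP depth that leaves autofluorescence unbroken. Touching layers will remain unreliable, so gauge the error with markers exclusive to each, and settle any comparable overlap in sections.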